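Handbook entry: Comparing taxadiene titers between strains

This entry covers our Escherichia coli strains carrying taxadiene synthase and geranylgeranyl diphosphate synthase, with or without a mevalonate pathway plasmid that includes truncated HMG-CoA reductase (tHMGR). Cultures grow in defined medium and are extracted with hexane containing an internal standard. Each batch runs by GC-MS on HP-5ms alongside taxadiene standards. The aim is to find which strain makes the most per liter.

Ions at m/z 272 and 122 measure taxadiene provided nothing eluting with it also produces them.

1. Note the host, because in Nicotiana benthamiana tHMGR raises a native compound that nearly coelutes, shares these ions and mimics a gain. Our bacterial cultures contain no plant material, so proceed normally.
2. Match the retention time and spectrum to the standard to confirm identity.
3. Integrate 272 and divide by the internal standard area to correct for recovery.
4. Convert to titer using the calibration curve and culture volume, so that strains compare directly.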